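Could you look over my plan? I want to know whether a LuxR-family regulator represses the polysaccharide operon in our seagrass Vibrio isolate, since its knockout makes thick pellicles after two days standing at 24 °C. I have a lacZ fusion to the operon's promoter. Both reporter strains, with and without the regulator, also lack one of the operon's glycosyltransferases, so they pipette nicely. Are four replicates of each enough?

Add two strains before adding replicates. The glycosyltransferase deletion can change the promoter's response to your regulator, so sharing it does not make it cancel. You could see repression that nearly vanishes in cells making polysaccharide.

Put the same fusion into wild type and the regulator-only knockout. Assay all four together in standing culture, homogenizing whole cultures and normalizing every strain to lysate protein if clumps remain. Report fold change and absolute difference for each pair, and base your conclusion about pellicles on the pair with the glycosyltransferase intact.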